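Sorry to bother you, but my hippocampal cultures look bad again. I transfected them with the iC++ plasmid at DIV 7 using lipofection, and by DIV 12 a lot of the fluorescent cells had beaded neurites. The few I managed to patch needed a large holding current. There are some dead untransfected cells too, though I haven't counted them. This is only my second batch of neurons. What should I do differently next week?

My best bet is lipofection toxicity, made worse by a somewhat fragile culture, which is very common in early batches. Next week, halve both the DNA and the lipid. For a 24-well plate with Lipofectamine 2000, try about 0.25 to 0.5 µg of endotoxin-free DNA and 0.5 to 1 µl of reagent per well. Save the conditioned medium, leave the complexes on for only 45 to 60 minutes, then rinse gently and return the saved medium, warm.

The next suspect is too much iC++, since five days under a strong promoter can make neurons beaded and leaky. Cut the opsin plasmid to a quarter of the total DNA, making up the rest with empty vector, and look after two to three days. If you need DIV 12 recordings, transfect at DIV 9 or 10. Find cells with brief, dim illumination and patch moderately fluorescent ones with smooth neurites, because blue light opens iC++ and itself shifts the holding current.

The culture may also be struggling, although some dead cells are normal. Triturate gently, plate around 50,000 to 75,000 cells per well, use fresh B-27 and change no more than half the medium at once. Fill spare wells with sterile water to limit evaporation.

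To tell these apart, run two or three coverslips each of untouched cells, lipid alone, a GFP plasmid, and iC++ at the full and quarter doses. Photograph them before transfection and two and five days later, counting beaded and dead cells in five fields each. Sick untouched wells point to the culture, damage with lipid alone or GFP points to the transfection, and damage only with iC++ points to expression or that DNA prep. Patch a few untouched neurons too, because if they're also leaky despite looking healthy, you should check your seals and solution osmolarity.

If gentler lipofection still fails, switch to AAV or lentivirus at DIV 4 to 7, or calcium phosphate if you only need a few cells.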